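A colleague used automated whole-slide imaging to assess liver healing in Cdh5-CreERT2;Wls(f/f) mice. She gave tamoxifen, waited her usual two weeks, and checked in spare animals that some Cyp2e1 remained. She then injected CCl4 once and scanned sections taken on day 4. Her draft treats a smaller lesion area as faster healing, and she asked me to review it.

Livers that lose endothelial Wls before a single CCl4 dose can escape detectable damage despite residual Cyp2e1. A clean scan may therefore show tissue that was never injured. Nor can she assume protection from the staining, because other zonation mutants show lessened or unchanged injury. I recommended reversing her schedule, with CCl4 on day 0 followed by three daily tamoxifen doses in both mutants and Cre-only controls. She should compare healing only after finding similar day 2 ALT/AST rises in each genotype, supported by histology on days 3–5.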